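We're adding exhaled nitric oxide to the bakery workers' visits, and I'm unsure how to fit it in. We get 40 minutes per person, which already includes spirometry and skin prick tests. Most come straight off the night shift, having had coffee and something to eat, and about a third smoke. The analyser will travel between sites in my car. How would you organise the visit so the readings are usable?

Do the nitric oxide first, because forced blows can temporarily lower it, and run spirometry while the skin pricks develop only if you can reliably read them on time. Otherwise, this order fits:

1. Use minutes 0 to 5 for seated rest and questions. Record the last food, coffee and cigarette, shift tasks, recent colds, steroids and antihistamines.
2. In minutes 5 to 10, have them rinse with water, then exhale at 50 mL/s without a nose clip. Aim for two readings within 10%, or one if your device specifies that.
3. Do spirometry in minutes 10 to 20.
4. Apply the skin pricks by minute 23 and read them 15 minutes later, finishing the questionnaire while you wait.

Ask for no smoking, food, caffeine or strenuous exercise for an hour beforehand, and no cured meat or leafy greens during that shift, as nitrate raises readings. Offering breakfast afterwards makes this much easier to sell. If someone forgets, move them to a later slot, or test anyway and record the interval.

Smokers read lower even after abstaining, so analyse them separately and don't take a low value as reassurance. Below 25 ppb is conventionally low and above 50 is high, but each worker's own baseline is more useful. I'd review a rise of over 10 ppb, or over 20% if they started above 50. Work-related symptoms need follow-up whatever the number.

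Testing after the shift is fine if you keep the timing consistent each visit. Postpone for about four weeks after a respiratory infection. For suspected occupational asthma, add serial peak flows and a reading after two weeks away from work.

Carry the analyser in its padded case and never leave it in the car overnight, since the sensor dislikes temperature extremes. Allow at least 30 minutes to settle, away from flour and alcohol wipes. Test the same healthy, nonsmoking colleague at each setup to catch drift, and check the sensor's expiry before travelling.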